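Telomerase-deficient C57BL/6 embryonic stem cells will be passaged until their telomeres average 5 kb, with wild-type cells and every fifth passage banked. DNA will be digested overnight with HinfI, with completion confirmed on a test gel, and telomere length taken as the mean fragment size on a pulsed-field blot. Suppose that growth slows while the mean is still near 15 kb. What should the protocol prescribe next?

**Comments**

Partial digestion is the obvious suspect for stubbornly long fragments, but the test gel already covers it.

I am more concerned that the stopping rule converts an entire reading into an amount of one thing. Other contributions then pass for the target, and they dominate as it dwindles. In bacterial cultures, for example, Congo red precipitated by gentamicin is scored as dye bound to polysaccharide, because the assay sees only total dye lost.

Here the uncut subtelomere is being scored as telomere. You could discard cells that have reached the goal, or spend months pursuing a fragment size that they cannot reach.

Mouse HinfI fragments contain roughly 10 kb of subtelomeric DNA, so a 15 kb mean, which human cells with much longer tracts can also give, implies only about 5 kb of repeats. Before any further passaging, do the following.

1. Digest wild-type, early and late samples, quantify them fluorometrically, and load equal amounts on one gel.
2. Run the late samples on a constant-field 0.7% gel too, to catch fragments below about 5 kb.
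3. Regress mean length on total telomeric signal across the equally loaded series, check linearity, and extrapolate to zero signal.
4. Subtract that intercept and apply the 5 kb rule to the remainder, using nanopore sequencing if the intercept's uncertainty rivals what is left.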